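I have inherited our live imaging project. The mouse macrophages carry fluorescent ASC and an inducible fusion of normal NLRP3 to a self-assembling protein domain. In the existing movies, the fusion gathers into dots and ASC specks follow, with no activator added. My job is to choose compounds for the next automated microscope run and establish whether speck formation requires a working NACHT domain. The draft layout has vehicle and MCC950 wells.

Add inhibitors with other mechanisms and an ATP-binding mutant before booking the microscope. With only the draft layout, I could see just as many specks under MCC950 and wrongly decide that NACHT is dispensable. That drug stabilizes closed NLRP3, and a scaffold strong enough to activate the protein probably loosens the closed form. Having the drug waiting before expression is unlikely to help.

I will titrate CY-09 at 1.5–6 µM and oridonin at 0.5–2.5 µM, starting half an hour before induction. For each line, I will divide the treated speck-positive fraction by its vehicle value and multiply by 100. Unfused NLRP3 with nigericin will show whether our MCC950 works. A trimerized pyrin domain, which makes specks without NACHT, will expose doses that act elsewhere.

If the alternatives suppress specks while sparing that control, and a Walker A mutation silences the fusion, I can call it NACHT-dependent even if MCC950 fails. My expectation rests on limited cytokine evidence, so I will check IL-1β in matched, primed wells too.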